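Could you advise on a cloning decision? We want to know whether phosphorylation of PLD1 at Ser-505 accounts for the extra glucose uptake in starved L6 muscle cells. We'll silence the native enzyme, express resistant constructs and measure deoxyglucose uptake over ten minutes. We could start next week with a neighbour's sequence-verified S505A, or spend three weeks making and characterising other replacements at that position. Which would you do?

The thing I'd question is borrowing a variant on the strength of what it was designed to lack. Sequencing tells you nothing about what it can still do. When two functions depend on the same bit of structure, the damage to both is easily charged to one.

People studying the gene regulator YAP meet this with a mutant that cannot bind its partner TEAD. It also associates poorly with a second partner, so it loses some responses for which TEAD is unnecessary.

For you, phosphorylation is the intended loss and lipase activity is the bystander. If uptake needs the lipase at all, an inactive mutant would seem to confirm your idea, whatever the phosphate does.

Take the three weeks. Alanine at Ser-505 reportedly wipes out basal activity, whereas glutamine preserves it while blocking phosphorylation. The reason is unknown and the evidence thin, so make S505Q and check it in fed cells. At matched expression, (mutant − vector)/(wild type − vector) should be near one for lipase activity. Then compare uptake with and without starvation. If you move on to an untested serine, build both replacements from the start, and choose by that ratio, however similar the side chains look.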